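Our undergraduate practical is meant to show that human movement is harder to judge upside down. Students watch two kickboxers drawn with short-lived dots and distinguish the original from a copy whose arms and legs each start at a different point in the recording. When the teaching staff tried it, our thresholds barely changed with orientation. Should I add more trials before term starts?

More trials are unlikely to help, because shifting intact limbs gives nearly equal thresholds either way up, probably because the copy still looks human. Disrupt the timing inside each limb instead.

Show three limbs per fighter in both clips. Pick three random time shifts within ±kS/2, where S is clip length and k is scrambling strength. Apply that same trio to every limb in the copy, one shift per joint, randomizing the order each time. Then remeasure threshold k in each orientation. Students should need about twice as much scrambling upside down.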